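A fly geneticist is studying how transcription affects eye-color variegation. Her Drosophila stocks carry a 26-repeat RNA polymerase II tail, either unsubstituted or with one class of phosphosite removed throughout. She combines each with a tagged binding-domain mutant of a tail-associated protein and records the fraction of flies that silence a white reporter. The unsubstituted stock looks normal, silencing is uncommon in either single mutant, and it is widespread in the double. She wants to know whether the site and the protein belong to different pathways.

Question 1. Why can she not yet conclude that the pathways differ?

The native fly tail has over forty repeats, so her double mutant carries a third mutation, the truncation. A full-length array may buffer the combined defect, and removing that buffer can turn epistasis into strong synergy. The normal-looking control does not test this possibility. Even identical behavior of the phosphosite mutant at both lengths would not test it, because length may matter only when site and partner are both impaired.

Question 2. What should she build and calculate?

Above all, she needs the double mutant at native length. She should synthesize a complete tail with the site removed throughout and place it at the endogenous locus. She should then score all eight combinations of long or short tail, intact or substituted site, and normal or mutant partner. The short, unsubstituted tail with the mutant partner reveals whether truncation alone drives the interaction.

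For each length separately, she takes the single-mutant frequencies a and b. With negligible background, independence predicts a + b − ab, and epistasis predicts about max(a, b). These are close at low frequencies, so she must report uncertainty across independent crosses.

Question 3. How should she interpret and check the outcome?

The native-length flies determine the assignment. Epistasis there supports a shared pathway, particularly with binding evidence. Synergy found only with the short tail means that length buffers the combined defect. Synergy at both lengths favors separate contributions, although partial-function alleles in one pathway can also synergize.

She should next look for hidden effects of shortening in a sensitized background, such as one with weakened heterochromatin. Deleting the whole tail is no substitute. Finally, she should score a second phenotype and pair the tagged wild-type partner with every tail, since a tag can itself cause an apparent interaction. The evidence for reversal comes from one yeast protein pair, so only these crosses can show whether it occurs in her flies.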